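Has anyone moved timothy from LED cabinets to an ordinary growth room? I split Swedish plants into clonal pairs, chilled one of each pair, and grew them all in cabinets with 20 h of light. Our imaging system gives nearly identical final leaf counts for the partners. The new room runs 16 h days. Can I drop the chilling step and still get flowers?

Keep chilling for now. Timothy's leaf count often misses even an outright need for cold, and your 20 h cabinets may bypass a requirement that northern plants show at 16 h.

Put fresh chilled and unchilled pairs in the new room and track heading for around 100 days. Count generative tillers separately from vegetative and merely elongating ones, opening doubtful tips. Drop chilling only for clones whose unchilled halves head as promptly and completely as their partners, confirm that in another run, and label them "unresponsive at 16 h".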